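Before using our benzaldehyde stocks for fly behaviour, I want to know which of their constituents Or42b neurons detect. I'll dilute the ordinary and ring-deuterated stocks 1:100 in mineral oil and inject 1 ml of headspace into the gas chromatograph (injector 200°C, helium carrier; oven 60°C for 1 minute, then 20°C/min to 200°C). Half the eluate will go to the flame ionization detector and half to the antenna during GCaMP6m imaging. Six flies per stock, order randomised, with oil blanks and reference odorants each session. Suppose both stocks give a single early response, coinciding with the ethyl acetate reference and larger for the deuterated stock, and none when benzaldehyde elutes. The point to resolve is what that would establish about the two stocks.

The telling detail is the timing. Benzaldehyde boils near 179°C and ethyl acetate near 77°C, so they separate widely on this programme, whereas ring deuteration shifts retention only slightly. The early response cannot be to either form of benzaldehyde. Or42b is very sensitive to ethyl acetate, and headspace sampling enriches volatile constituents, so a trace could drive the neurons while barely registering on the flame ionization detector.

Provided the oil blanks are silent, the result would establish that both stocks contain a volatile impurity that activates Or42b neurons, and that benzaldehyde itself gives no detectable response at this dose. With order randomised across six flies per stock, a consistently larger response points to more of that impurity in the deuterated stock, although calcium signals are too nonlinear to give a concentration ratio directly. Ethyl acetate is the likely identity, and mass spectrometry would be needed to name it firmly.

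The stocks thus differ in smell for a reason besides deuteration, and I should purify both before attributing any behavioural discrimination to the isotope.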